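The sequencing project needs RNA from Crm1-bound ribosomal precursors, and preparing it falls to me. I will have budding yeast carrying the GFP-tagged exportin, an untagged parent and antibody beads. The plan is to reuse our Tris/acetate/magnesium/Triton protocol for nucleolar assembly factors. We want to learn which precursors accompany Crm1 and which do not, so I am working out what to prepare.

The detail that stands out is that an exportin is going into a protocol meant for assembly factors. That buffer serves Pwp2, Tsr1 and Nop7 well, yet with Crm1 it can give no detectable pre-ribosomal RNA or protein. I could end up sequencing background. In phosphate/NP-40 buffer, Crm1-GFP recovers 35S, 27S, 20S and 25S with no Ran supplied, so a pilot comes before any libraries.

I need the phosphate buffer with nothing left out: 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium orthovanadate, protease inhibitors and 0.2% NP-40 Alternative.

I will break both strains in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide. Each extract will supply two 250 µl portions of 15 A260 units. One receives 500 µl of phosphate buffer and the other 500 µl of our usual buffer, each containing 600 U/ml RNase inhibitor, with final detergent adjusted to 0.2%.

After two hours at 4°C on 25 µl of anti-GFP beads, I will wash four times in the corresponding buffer. A fifth is for the bait Western, and the rest is for Northerns. A Pwp2 pulldown will check selectivity, since in phosphate it captures 35S and 23S while leaving 20S, 27S and 25S behind.

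Everything hinges on the known cargoes, 20S and 27S, compared at similar Crm1 recovery. A sample with bait but neither cargo cannot exclude any precursor. I must also avoid describing material recovered in EDTA as intact particles.

Our usual buffer stays if it enriches both cargoes over the untagged parent. Failing that, I will prepare the sequencing samples in phosphate once it passes the same test.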